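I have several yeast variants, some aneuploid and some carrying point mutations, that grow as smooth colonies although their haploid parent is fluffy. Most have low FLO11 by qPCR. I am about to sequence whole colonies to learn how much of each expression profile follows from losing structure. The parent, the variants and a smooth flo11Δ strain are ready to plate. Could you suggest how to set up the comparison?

Build one more strain before plating: cis3Δ in the parent. You need a colony that loses its structure while keeping most of its FLO11 expression. Deleting FLO11 can shift over ten times as many genes as an equally smooth structural mutant does, including the upstream regulators TEC1 and MGA1. Your variants with low FLO11 could share that response regardless of their shape.

1. Grow two independent isolates of each deletion beside the parent and variants.
2. Verify that cis3Δ is smooth and largely retains FLO11 RNA, because it may not behave this way in every background. Otherwise, try other structural genes.
3. Calculate log2 fold changes against the parent. Omit extra chromosomes from normalization, and subtract one for genes on a disomic chromosome.
4. Take the smooth mutant with the smallest response as your morphology estimate, and compare magnitudes at each variant's strongest responders.

Similar changes across all smooth strains are candidate consequences of lost structure. Where a variant represses FLO11, changes it shares with flo11Δ alone are consistent with reduced Flo11. Changes unique to a variant point to other effects of its genotype.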